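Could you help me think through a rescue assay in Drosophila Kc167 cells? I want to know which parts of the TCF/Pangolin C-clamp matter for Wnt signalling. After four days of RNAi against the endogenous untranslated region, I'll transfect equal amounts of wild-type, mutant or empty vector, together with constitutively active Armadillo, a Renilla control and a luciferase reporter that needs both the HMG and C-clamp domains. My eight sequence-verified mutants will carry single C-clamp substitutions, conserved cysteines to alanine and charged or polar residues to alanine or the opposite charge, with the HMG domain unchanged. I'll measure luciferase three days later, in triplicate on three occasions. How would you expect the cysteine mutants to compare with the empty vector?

Those conserved cysteines coordinate the zinc that holds the C-clamp together, so replacing one should unfold that small module and abolish Helper-site binding. Might it destabilise the whole protein as well? That is unlikely, since the HMG and Armadillo-binding regions work independently of the clamp, and natural TCF isoforms are stable without one. It also wouldn't change this comparison, because your reporter needs the clamp, and both an absent protein and a clamp-dead one would fail to activate it.

Expect the cysteine mutants to give essentially no rescue, with Renilla-normalised luciferase at or near the empty-vector level, while wild-type Pangolin restores strong activation.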